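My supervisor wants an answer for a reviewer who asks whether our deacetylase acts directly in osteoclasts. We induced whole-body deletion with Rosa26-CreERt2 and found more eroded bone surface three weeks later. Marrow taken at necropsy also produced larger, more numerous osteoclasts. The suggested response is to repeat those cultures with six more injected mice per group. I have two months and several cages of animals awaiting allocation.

I must keep those animals away from tamoxifen and delete the gene only once their macrophages are in culture. Our necropsy cells spent three weeks exposed to mutant tissues, which may have made them more responsive or enriched the readiest precursors. That alone could account for everything we saw. Injecting another cohort would just measure the same ambiguity more precisely.

I will therefore book floxed Cre-positive mice and their Cre-negative littermates for harvest. Every mouse supplies a vehicle arm and a 4-hydroxytamoxifen arm. My pilot will use 300 nM for 72 hours, adjusted according to survival and recombination. Genomic qPCR at the deacetylase locus will establish deletion, as reporter fluorescence could flatter it.

RANKL goes on afterwards, at our standard concentration and a submaximal one, in case the standard hides a gain. Wells with only M-CSF provide the negative control. I want three endpoints: multinucleated TRAP-positive cell number, released TRAP and hydroxyapatite resorbed.

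The number for the reviewer is the drug-versus-vehicle change in Cre-positive cultures, less the corresponding change in Cre-negative cultures. I will plot it with a confidence interval against the necropsy effect. If it reproduces that effect, we can argue for direct action. If deletion is efficient and the interval rules out such an effect, action elsewhere becomes the better explanation, and we should propose lineage-restricted crosses. A wide interval settles nothing.

A negative result would need qualifying, since paralogues might compensate, and this assay bypasses early progenitors and lacks some signals present in bone. Nor should I assume it will be negative, as the evidence for carry-over is confined to a single mouse kinase family. Either way, I am revising the manuscript today to say that the existing cultures cannot separate action within precursors from the influence of the donor animal.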